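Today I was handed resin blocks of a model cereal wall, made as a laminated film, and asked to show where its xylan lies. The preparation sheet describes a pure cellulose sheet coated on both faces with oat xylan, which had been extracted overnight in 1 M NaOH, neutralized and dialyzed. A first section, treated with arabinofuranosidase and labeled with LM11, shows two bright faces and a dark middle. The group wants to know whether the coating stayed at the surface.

The overnight extraction in 1 M NaOH is the detail that matters to me. It will have removed the acetyl esters before the film was ever made.

A dark band beside a bright one would worry me in a differentiated oat grain. There, the layers below the aleurone can remain blank after arabinofuranosidase, probably because their xylan is acetylated, and I would need urea swelling and alkali before interpreting them. This xylan has already had much harsher alkali than I would put on a slide, and nothing in the preparation puts acetyl groups back. The cellulose sheet brings no native cereal matrix with it either. Another NaOH treatment would risk dissolving the coating I am supposed to locate, so I will use our ordinary procedure.

1. I will cut cross sections from several parts of the film, so that one unusually well-coated spot cannot decide the answer.
2. I will check in bright field that the middle is present and flat, since a tear would also look dark.
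3. I will digest with arabinofuranosidase as before, keeping a buffer-only neighbor. Arabinose side chains survive alkaline extraction, so this step still has a purpose.
4. After rinsing in PBS, I will block in 1% BSA for 30 minutes.
5. I will give the sections LM11 for an hour at room temperature and overnight at 4 °C, then wash, add the fluorescent secondary, wash again and mount.
6. I will include uncoated cellulose and a slide without primary antibody, and confirm that xylanase removes the surface signal.
7. I will collect all images with the same settings.

If the controls behave and the pattern repeats, I will report that detectable xylan is confined to the two faces. I can take the dark middle at face value, within the sensitivity of the labeling.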